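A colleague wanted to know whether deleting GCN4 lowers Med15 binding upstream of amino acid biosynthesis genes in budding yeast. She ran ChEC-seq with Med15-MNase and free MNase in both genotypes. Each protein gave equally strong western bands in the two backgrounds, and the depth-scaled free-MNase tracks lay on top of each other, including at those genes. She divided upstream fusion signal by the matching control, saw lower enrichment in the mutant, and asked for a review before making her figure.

Dividing by genotype-matched free MNase is the usual first choice, and here it is sound. It goes wrong when a mutation changes how much free enzyme the cell makes or how that enzyme cuts chromatin. The denominator then moves even after depth scaling, so a twofold rise in the control reads as a twofold loss of binding. That situation calls for dividing each gene's upstream signal by the signal at its accessible, unbound transcription end site in the same library, with free MNase scored separately.

Her blots and tracks show that nothing of the kind happened. The control has the same abundance and cleavage profile in both strains, and the fusion level is steady too. The lower ratio therefore comes from reduced cutting by Med15-MNase, and there is no reason to change the reference.

She should keep log2(fusion/free MNase) for each upstream window, subtract the wild-type value from the mutant value, and summarize the change across her predefined biosynthesis genes. Provided the replicates agree, she can make the figure as planned and report reduced Med15 enrichment.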